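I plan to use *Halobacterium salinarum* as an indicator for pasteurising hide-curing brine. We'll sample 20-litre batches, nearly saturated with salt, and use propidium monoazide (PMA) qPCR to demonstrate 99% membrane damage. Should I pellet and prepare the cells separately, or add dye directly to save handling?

Either way, the dye must penetrate an enclosed object, and targets it never meets go undetected. An insect gland full of lipid can stain blank until its wall is pricked.

Your cells' protein S-layer probably obstructs PMA too, and salt weakens its action. In brine, roughly 3% of killed cells look intact, so even perfect pasteurisation would fail your test.

Pellet them, then resuspend gently in 2 M NaCl, 25 mM KCl and 15% sucrose, which supports live cells. Loosen the S-layer with 5 mM EDTA for ten minutes before adding 50 µM PMA, and amplify about 580 bp. Skipping EDTA leaves about six cycles of suppression, and a 100 bp target only three. With both measures, look for at least ten in killed controls and almost none in live ones.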